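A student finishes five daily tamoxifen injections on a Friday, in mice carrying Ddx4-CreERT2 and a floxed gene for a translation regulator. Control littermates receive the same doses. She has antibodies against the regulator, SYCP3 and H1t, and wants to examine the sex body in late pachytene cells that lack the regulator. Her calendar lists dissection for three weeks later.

**Why might her date supply few mutant cells?**

The regulator may decay within days, even in cells that are not dividing. If those cells die and their precursors arrest, three weeks leaves mainly spermatocytes whose gene was never excised. She would be photographing the sex bodies of normal cells.

**What should go in her calendar instead?**

She should dissect pilot mice and controls on Friday, Sunday and Tuesday, then on Thursday and Saturday if numbers allow. Each time, she should count late pachytene cells per staged tubule section, using SYCP3 and H1t, and determine what fraction lacks the regulator. Count multiplied by fraction gives the usable cells per tubule.

**How does she pick among those dates?**

She takes the earliest with a clear negative majority and counts resembling the controls, even if some cells still stain. Sunday is a fair guess, but little evidence shows how well that transfers between genes. Unchanged counts and continuing depletion would justify later dates. Whichever she chooses, she must check the staining in every mouse.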